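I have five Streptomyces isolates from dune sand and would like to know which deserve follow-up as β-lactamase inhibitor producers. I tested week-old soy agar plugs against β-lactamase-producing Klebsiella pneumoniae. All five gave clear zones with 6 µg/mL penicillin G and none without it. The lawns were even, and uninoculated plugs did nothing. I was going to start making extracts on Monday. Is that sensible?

Every one of your isolates already gives a penicillin-dependent zone, so you have no negatives to question. The 6 µg/mL dose can overlook weak producers, which is why blank isolates need retesting at 60 µg/mL beside a penicillin-free plate. Yours were all detected, and more penicillin would not alter your shortlist. Go ahead with all five.

1. Grow them on the same soy agar for seven days, since activity can vary with age and may not appear in broth.

2. Extract the agar with methanol. Ethyl acetate can miss polar inhibitors.

3. Mix each extract with cell-free extract of your indicator, add nitrocefin, and follow the color change against a control containing the same amount of solvent. Blocked or clearly slowed hydrolysis confirms inhibition.

4. Prepare separate aqueous extracts, derivatize them with imidazole, and run HPLC beside a clavulanic acid standard.

Call the isolates candidate inhibitor producers until those results are in, because strains that make no clavulanic acid can also give zones at your dose.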